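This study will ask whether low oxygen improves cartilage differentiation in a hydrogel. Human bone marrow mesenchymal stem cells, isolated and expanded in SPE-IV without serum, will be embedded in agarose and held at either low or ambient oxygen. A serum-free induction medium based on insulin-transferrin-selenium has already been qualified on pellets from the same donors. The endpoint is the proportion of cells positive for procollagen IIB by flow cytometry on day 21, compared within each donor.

A quick comparison in the qualified medium could credit oxygen with improving differentiation when it had merely changed which cells survived. Such cells can lose viability in agarose by day 10 despite doing well as pellets. Chondrocyte controls would not expose this, since they withstand the same conditions.

The primary analysis will therefore use only disks given 5% SPE-IV in their induction medium from the first feed to the last, at both oxygen levels. This addition helps the cells stay alive and is compatible with chondrogenesis.

Survival will be assessed before the endpoint is interpreted. The size of the protection is not well established, so each oxygen group will include companion gels with and without SPE-IV for live/dead imaging, undigested, around day 10. If supplemented gels show poor or unequal survival, the oxygen effect will be reported as potentially confounded.

For each donor, we will subtract the ambient IIB-positive percentage from the low-oxygen percentage, counting live cells only. Dead events after agarase digestion will not be scored as culture deaths, because release itself may produce them.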